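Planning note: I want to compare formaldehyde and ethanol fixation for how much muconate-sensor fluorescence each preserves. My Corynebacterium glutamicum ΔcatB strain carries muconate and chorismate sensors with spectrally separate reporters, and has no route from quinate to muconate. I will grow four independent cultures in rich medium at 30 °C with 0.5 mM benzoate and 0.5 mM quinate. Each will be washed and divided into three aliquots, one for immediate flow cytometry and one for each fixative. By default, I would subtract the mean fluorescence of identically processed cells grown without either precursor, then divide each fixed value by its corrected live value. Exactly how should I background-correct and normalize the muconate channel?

I want the fraction of reporter fluorescence that survives each fixative. The default gives this provided the subtracted cells have the same background as the induced cells after the same treatment. Formaldehyde can add autofluorescence and ethanol can extract fluorescent metabolites, but identically processed blanks account for both.

The no-precursor cells still carry the sensor, so leaky expression could make me subtract real reporter signal. However, if fixation retains a given fraction of that protein's fluorescence, it scales basal and induced signal alike. Subtraction removes the autofluorescence and leaves that fraction multiplied by the live difference, so the ratio still returns the retention. A reporter-free strain is unnecessary.

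The stronger objection is that the blank lacks quinate as well as benzoate. If quinate raised the chorismate reporter and that light entered the muconate channel, I would be measuring the survival of two proteins together, which could even reverse the ranking. But the reporters are spectrally separate, and quinate cannot supply muconate in this strain. Even an indirect effect on sensor expression would only change the amount of reporter present before the culture is split, which the paired live aliquot accounts for. At 0.5 mM in rich medium, neither precursor is likely to shift autofluorescence appreciably relative to an induced reporter. Leakage of muconate during fixation is also harmless, since I am reading protein that has already been made.

Dividing by the chorismate channel would introduce an error, because that reporter has its own sensitivity to fixation. Dividing by scatter would do likewise, since ethanol changes how cells scatter light.

I see little risk of bias in the default and will keep it. For each culture and treatment, I will take the arithmetic mean of single-cell muconate fluorescence on a linear scale at constant instrument settings, subtract the mean of the matching live, formaldehyde-fixed or ethanol-fixed no-precursor cells, and divide each corrected fixed value by that culture's corrected live value. I will then compare the fixatives as four pairs of retention ratios.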